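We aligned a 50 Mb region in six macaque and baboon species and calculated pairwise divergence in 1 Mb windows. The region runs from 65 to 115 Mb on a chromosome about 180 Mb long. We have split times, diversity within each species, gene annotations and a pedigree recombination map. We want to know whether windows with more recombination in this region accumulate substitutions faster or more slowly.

Two lineages begin with their ancestor's diversity π, then each gains substitutions at rate k for time T. Thus d ≈ π + 2kT, and taking covariances with recombination r gives

Cov(d, r) ≈ Cov(π, r) + 2T·Cov(k, r).

When windows include chromosome ends that both recombine heavily and diverge quickly, those ends can turn a negative interior covariance positive. Here every window lies at least 65 Mb from either end, so use all fifty.

Compute each pair's covariance, regress it on T and halve the slope to estimate Cov(k, r). For intervals, resample the same genomic blocks across all pairs, since pairs share branches. Differences in ancestral population size are an unlikely explanation if the change far exceeds the diversity–recombination covariances in living species. Check exon density and GC content too.

A negative slope means slower substitution where recombination is higher, which could reflect purifying selection or mutation rate variation. Findings differ among labs, so repeat the calculation elsewhere before extending the answer beyond this region.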